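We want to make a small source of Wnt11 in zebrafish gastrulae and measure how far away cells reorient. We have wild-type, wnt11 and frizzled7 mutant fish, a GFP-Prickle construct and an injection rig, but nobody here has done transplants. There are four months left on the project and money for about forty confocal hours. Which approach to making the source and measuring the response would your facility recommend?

We'd make the source by injecting a single blastomere, since that uses the rig you have and avoids spending weeks learning transplants. Use wnt11 mutants as hosts, so that there is less endogenous ligand competing with your source.

Inject GFP-Prickle mRNA at the one-cell stage, titrating from about 10 to 50 pg and keeping the lowest dose that shows puncta, because excess disrupts polarity. At 32 to 64 cells, inject one cell with wnt11 and membrane RFP mRNAs, trying roughly 5 to 20 pg and 50 pg respectively in 100 to 200 pl. At shield stage, use a fluorescence dissecting scope to select compact clones in or near dorsal ectoderm. If you can't tell which cell owns a punctum, make the reporter mosaic by injecting it at 8 to 16 cells.

Mount in 0.8% low-melting agarose and image at a consistent stage between 80% epiboly and tailbud. Score the angle of Prickle puncta relative to both the clone and the body axis, binned by cell diameters from the clone edge. Cells lateral to the clone are the most informative, because reorientation there stands out from the normal anterior bias. Aim for ten to fifteen embryos per group over three clutches, scoring blind and treating each embryo as one replicate. Your provisional range is where the response becomes indistinguishable from that around RFP-only clones.

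Weak distant shifts may be nonspecific, so once you have an effect, make both Wnt11 and RFP-only clones in frizzled7 hosts. Subtract each host's own RFP-only baseline, since the mutants may differ, and count only shifts exceeding those in frizzled7 hosts. Check that these hosts retain scorable puncta and that cells touching the clone don't reorient, as maternal or other Frizzleds may still signal.

Allow one month and eight confocal hours for titration, two months and 24 hours for data, and keep the rest in reserve. Take single stacks of several embryos per dish, as time-lapse would swallow your budget.

If clones are too scattered after the first month, ask a neighbouring lab to help with transplants, which give a better-defined source. Wild-type hosts are a workable fallback if mutant clutches are scarce.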